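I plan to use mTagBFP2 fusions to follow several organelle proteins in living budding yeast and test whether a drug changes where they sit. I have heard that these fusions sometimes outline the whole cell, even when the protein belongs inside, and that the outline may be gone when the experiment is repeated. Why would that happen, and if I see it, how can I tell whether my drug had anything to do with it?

**Likely cause.** The mTagBFP2 tag itself probably brings fusions to the plasma membrane. Many different organelle fusions with this tag can show the ring, whereas green and red ones do not show it. This falls short of proof, because the imaging channel and some construct details differ too, leaving blue background from the cell wall, medium or mounting as an alternative. What switches the ring on and off is unknown.

**Why it matters.** Because the same construct can look different between experiments, a single drug-versus-control pair can suggest movement when the drug has no effect.

**Where it applies.** The ring occurs in mid-log budding yeast in synthetic glucose medium at 30 °C. Check for it in other media and in stressed cells, and don't assume that other blue proteins or other organisms share it.

**Steps.**

1. While the ring is showing, image the untagged parent in the blue channel in that same session. Match the drug, medium, mounting and settings. A clean parent suggests that the ring depends on the construct, but it may still be an artifact.
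2. Exchange mTagBFP2 for GFP without altering the promoter, linker, terminus or copy number. This is the main test of whether the protein goes to the surface without the blue tag.
3. Examine the two versions side by side, with and without drug, on several separate days.
4. Calculate ringed cells divided by total cells for each sample on each day. Do not clear a construct because it looked normal once.

**Action.** If untagged cells have the same ring, handle it as background. If only the mTagBFP2 fusion has it, report a probable tag artifact. You can keep that fusion as a marker when surface signal is irrelevant and its internal pattern matches the intended organelle alone. Attribute movement to the drug only when the GFP fusion also gains surface signal over its untreated control across the separate days.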